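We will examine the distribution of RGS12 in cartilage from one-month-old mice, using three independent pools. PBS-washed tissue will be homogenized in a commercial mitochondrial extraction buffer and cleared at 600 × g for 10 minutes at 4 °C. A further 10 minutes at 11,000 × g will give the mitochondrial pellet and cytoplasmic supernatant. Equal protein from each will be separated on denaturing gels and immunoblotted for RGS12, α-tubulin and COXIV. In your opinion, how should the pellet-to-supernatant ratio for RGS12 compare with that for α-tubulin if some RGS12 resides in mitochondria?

The useful comparison is with what a purely cytosolic protein would do. Some cytosol always remains trapped in an unwashed pellet, and loading equal protein magnifies it because the pellet contains a small share of the total. An RGS12 band in that lane could therefore appear without any mitochondrial pool. However, trapped cytosol brings tubulin along in the same proportion, and the loading factor applies equally to both proteins. Carryover alone would give similar ratios, so your comparison already accounts for it. To produce a higher ratio, RGS12 would have to sediment preferentially.

Tubulin could itself sediment as microtubules or bound to membranes, raising the baseline. Homogenizing and spinning in the cold depolymerizes most microtubules, and 11,000 × g for ten minutes will not pellet free dimers. The remainder should be small, and it would hide only a slight RGS12 enrichment. A faint pellet tubulin band would confirm this.

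The other consideration is that this pellet also contains lysosomes and some other membranes, to which RGS12 could bind. That limits how precisely you can assign its location from enrichment alone, but it does not alter the prediction for a protein that really is partly mitochondrial.

You should therefore expect the pellet-to-supernatant ratio for RGS12 to be higher than that for α-tubulin in each pool, and probably lower than that for COXIV, which should be almost confined to the pellet. The RGS12 ratio need not exceed one, since much of the protein may remain cytoplasmic. That pattern would support a mitochondria-associated pool, although equal-protein lanes will not give the percentage in mitochondria unless you correct for each fraction's total protein yield.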